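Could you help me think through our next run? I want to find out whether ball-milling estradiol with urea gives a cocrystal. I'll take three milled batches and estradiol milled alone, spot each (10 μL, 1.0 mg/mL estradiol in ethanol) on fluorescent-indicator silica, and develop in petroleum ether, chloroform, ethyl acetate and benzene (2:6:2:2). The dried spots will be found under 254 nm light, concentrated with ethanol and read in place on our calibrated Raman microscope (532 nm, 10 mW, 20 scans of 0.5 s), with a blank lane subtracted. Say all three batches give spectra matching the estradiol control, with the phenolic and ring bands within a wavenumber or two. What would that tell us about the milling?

Let's follow a milled sample from the jar to the laser. A cocrystal is a packing arrangement, with estradiol and urea held in one lattice by hydrogen bonds and other noncovalent contacts. Raman can detect it because those contacts shift bands and create new lattice modes, so we need the lattice to reach the microscope intact.

Our first step dissolves it in ethanol. At 1.0 mg/mL, roughly 4 mM estradiol, the solvent overwhelmingly outcompetes urea for hydrogen bonds, and a cocrystal gives the same solution as a simple mixture. Could it re-form as the spot dries? Even if it did, we then develop the plate, leaving the very polar urea near the origin while estradiol moves away. The spot we find under UV is therefore estradiol without its partner, whatever happened in the mill.

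We might also wonder whether adsorption on silica or recrystallisation from ethanol shifts the bands. Shifts of a few wavenumbers are plausible and could matter against a powder reference. Our control goes through the same treatment, though, so they should affect all four lanes alike and leave the comparison intact.

The matching spectra would therefore tell us only that chemically intact estradiol is recoverable after milling, with no major UV-visible by-product if there are no extra spots. They would say nothing about cocrystal formation, because we expect that match whether conversion was complete or zero. To answer our question, we should put the dry milled powders directly under the Raman microscope and compare them with each component milled alone and a gentle blend of those two powders. We would look for changes in the urea carbonyl and C–N bands, the phenolic bands and the low-frequency lattice region. Then we should run powder X-ray diffraction, where new reflections unexplained by either component's polymorphs or estradiol hemihydrate would be good evidence of a cocrystal.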